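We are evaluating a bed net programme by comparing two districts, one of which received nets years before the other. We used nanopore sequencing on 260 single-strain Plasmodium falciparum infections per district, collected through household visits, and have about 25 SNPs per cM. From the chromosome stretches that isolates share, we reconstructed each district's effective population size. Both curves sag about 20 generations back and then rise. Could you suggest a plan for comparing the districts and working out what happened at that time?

First find out whether anything happened at all. IBDNe can produce a trough near generation 20 partly from segments whose common ancestor lived under 1.5 generations ago. Household visits may collect such immediate relatives, and their identity-by-descent segments are real, so better sequencing or calling will not remove them.

Work through these steps for each district.

1. Call segments with hmmIBD. At your marker density, other callers can miss short segments, adding oscillations and inflating older estimates. If you must use one, grid-search its marker-density thresholds in simulations for low, balanced false positive and false negative rates.

2. Set the minimum length to about 2 cM. A 4 cM minimum keeps the relatives' long segments while making older estimates less precise or too low.

3. Simulate a smooth history with your sample size, recombination rate and marker density, saving the genealogies.

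4. Find the true segments younger than 1.5 generations. Delete them, along with called segments that overlap them in the same genome pair.

5. Run IBDNe on true and called segments, before and after deletion. The change on deletion shows the effect of relatives, and the gap between true and called segments shows calling error. Expect a much shallower trough, though some may remain.

6. Your field segments have no known ages, so divide each pair's total shared length by the map length. Prune isolates until no pair exceeds a threshold, trying 0.9, 0.5, 0.25 and 0.2, and rerun each time. Siblings often share a quarter to half, so removing clones is insufficient. Calibrate this unvalidated proxy in your simulations, because overpruning can inflate recent estimates.

Compare the districts on broad trends, and describe the trough as a possible artifact unless independent evidence supports a bottleneck. Results differ between labs, and the supporting simulations omit genotyping error and explicit inbreeding, so check the effect with your nanopore error rate included.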